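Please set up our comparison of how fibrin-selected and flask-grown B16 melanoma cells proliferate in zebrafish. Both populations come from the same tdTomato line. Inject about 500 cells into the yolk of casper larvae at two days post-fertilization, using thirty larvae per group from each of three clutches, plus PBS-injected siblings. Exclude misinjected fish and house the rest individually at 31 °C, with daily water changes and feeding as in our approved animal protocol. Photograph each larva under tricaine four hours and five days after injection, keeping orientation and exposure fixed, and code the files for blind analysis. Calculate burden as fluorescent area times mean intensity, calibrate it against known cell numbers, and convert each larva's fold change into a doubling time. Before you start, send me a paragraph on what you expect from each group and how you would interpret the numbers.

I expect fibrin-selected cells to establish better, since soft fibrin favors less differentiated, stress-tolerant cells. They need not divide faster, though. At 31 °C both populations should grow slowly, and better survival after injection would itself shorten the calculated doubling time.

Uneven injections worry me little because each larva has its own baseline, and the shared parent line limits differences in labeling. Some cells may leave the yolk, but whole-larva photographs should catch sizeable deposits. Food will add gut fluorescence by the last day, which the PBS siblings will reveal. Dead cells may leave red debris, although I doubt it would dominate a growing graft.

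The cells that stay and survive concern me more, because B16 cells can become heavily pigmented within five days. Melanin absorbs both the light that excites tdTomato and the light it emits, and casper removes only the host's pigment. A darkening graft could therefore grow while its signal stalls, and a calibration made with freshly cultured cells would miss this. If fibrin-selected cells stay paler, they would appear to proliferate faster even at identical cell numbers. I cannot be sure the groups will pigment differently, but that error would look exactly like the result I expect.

Counting dissociated cells from some larvae at the end will test that. I also need to ask whether the grafts will still be growing when I measure them, because a doubling time assumes so and two photographs cannot show it. One finding here is experimental, rests on little data so far, and could not be predicted from the design: both kinds of B16 cell can expand until about day three, then lose much of their burden within a day. The cause is unsettled, and the pattern does not appear in every lab.

I will therefore send this paragraph: "I expect an early rise, probably larger with fibrin selection, and background alone in PBS siblings. Day five may reflect survival more than division, so I will image daily to check our own curve and use terminal counts to test for melanin dimming. If burden turns downward, I will report baseline-to-peak growth and peak-to-final persistence separately. Otherwise I will give final fold changes, without assuming a constant doubling time."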